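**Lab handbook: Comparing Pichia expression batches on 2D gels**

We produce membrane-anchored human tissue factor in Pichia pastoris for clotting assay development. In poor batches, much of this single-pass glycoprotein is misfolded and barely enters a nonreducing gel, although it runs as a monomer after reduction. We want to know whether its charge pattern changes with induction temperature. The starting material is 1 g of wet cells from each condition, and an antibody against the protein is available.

The essential rule is to keep detergent away from the membranes until they enter the complete reducing buffer. This advice rests on qualitative evidence from very few yeast-expressed proteins, so include step 6. Volumes are starting points.

1. **Disrupt the cells in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF.** This leaves the aggregates in their membranes.
2. **Clear debris at 800 × g for 5 minutes.** Even 5 minutes at 16,000 × g can sediment the target.
3. **Centrifuge the supernatant at 16,000 × g for 45 minutes at 4°C.** This collects the membranes.
4. **Omit washing, or rinse in 1 mL of lysis buffer and respin.** Do not borrow the Triton X-100 wash used for inclusion bodies. It can produce larger aggregates that resist the next buffer, leaving most of the target out of your comparison. Include 1 M NaCl only to strip peripheral proteins, accepting possible chaperone loss, and rinse it out afterwards.
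5. **Suspend the drained pellet in 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT.** Mix for an hour at room temperature, then spin at 16,000 × g for 45 minutes at 20°C. DTT breaks the disulfide links, and CHAPS is acceptable in this mixture.
6. **Measure recovery.** Boil the residue in 4% SDS with DTT and immunoblot equal proportions of both fractions. Divide the supernatant signal by their sum. Judge any added wash against an unwashed aliquot.
7. **Extract a parallel aliquot without DTT.** Disulfide-linked material should stay in the pellet. Allow the full 45-minute spin, because untreated aggregates settle more slowly than enlarged ones.
8. **Add ampholytes to 0.5%, run the reduced supernatant and blot the 2D gel.** Dissolved protein does not always focus.

If a Triton-exposed batch will not dissolve, prepare fresh membranes or settle for reducing SDS-PAGE.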